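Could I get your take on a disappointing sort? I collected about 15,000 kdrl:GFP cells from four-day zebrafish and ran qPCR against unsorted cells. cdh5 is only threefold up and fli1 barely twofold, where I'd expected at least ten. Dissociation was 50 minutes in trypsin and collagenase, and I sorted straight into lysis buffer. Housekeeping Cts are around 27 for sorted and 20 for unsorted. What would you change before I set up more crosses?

My best bet is that the sorted sample contains many non-endothelial cells or debris. Four-day larvae have plenty of autofluorescent material, and 50 minutes of digestion may also be damaging the endothelium. Your seven-cycle gap means roughly 100-fold less template, which is unremarkable if you used far more unsorted cells, but suggests dead cells or RNA loss if the numbers were similar.

I'd work through these in order:

1. Tighten the gate. Run GFP-negative siblings and plot GFP against a neighbouring channel such as PE, where autofluorescence falls on a diagonal. Take only cells clearly off that diagonal, exclude doublets, and add DAPI to remove dead cells.

2. Make the digestion gentler. Pipette every five minutes, check under the microscope, and stop once you have mostly single cells, aiming for 20 to 30 minutes. Quench with serum, wash to remove free RNA, filter and keep cold. If vessels remain as fragments, try Liberase.

3. Check RNA recovery. Through a 100 micron nozzle, 15,000 droplets add roughly 50 microlitres, so use at least 350 of lysis buffer, mix promptly, and extract on a micro column with DNase.

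4. Check the qPCR. With housekeeping at 27, your targets may be in the unreliable 30s. Dilute unsorted RNA about 100-fold before reverse transcription and confirm that the target-to-housekeeping ratios hold. Include no-RT controls.

The quickest way to separate these is to sort a couple of thousand cells into medium, then reanalyse some and look at the rest under the microscope. Autofluorescent digestive cells can look green too, so check that the negative siblings leave your gate nearly empty. If they do, and around 90% of sorted cells are intact, single and green, concentrate on the RNA and qPCR. Meanwhile, test leftover cDNA for GFP, kdrl and a muscle marker. Strong GFP enrichment with muscle depletion would suggest the sort worked better than you think.

I'd judge success by cdh5 and kdrl, since fli1 is also expressed in pharyngeal cartilage and some blood cells and will enrich less. One spare clutch should cover the pilot.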